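When you analyse vapours by active-capillary dielectric barrier discharge ionisation (DBDI, as in SICRIT), you usually expect intact MH⁺, or perhaps O₂⁺• and NO⁺ chemistry if the air is dry. In very dry air, however, small ketones give mostly fragments, even without collision energy. Most major fragments are those seen in collision-induced dissociation (CID) of MH⁺, although their intensities can differ.

Switching from humid to dry carrier removes hydrated hydronium ions and cuts the blank's total ion current more than tenfold. The dominant detected ion becomes m/z 29. It reacts with CO₂ to give m/z 45, showing that N₂H⁺ is present, although some HCO⁺ cannot be excluded. The likely reason for the fragmentation is that N₂H⁺ protonates ketones so exothermically that MH⁺ breaks apart. The plasma or interface could also supply energy, so record your own dry reference spectra.

This behaviour holds for C3–C7 ketones in positive mode at 1.8 kV, with nitrogen sample gas and synthetic air carrier containing under 5 ppmv water. Short-chain carboxylic acids also fragment but retain more MH⁺. With humidified carrier, and typically with ordinary room air, the usual expectation of soft ionisation is still right. The water level at which fragmentation begins isn't established, nor is behaviour with larger analytes or other instruments and settings, so check your own system.

1. Bubble the carrier air through pure water, using 850 sccm of carrier in about 1100 sccm total flow, and equilibrate for at least 8 minutes.
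2. Record full scans of a blank and 2-hexanone, starting at m/z 10.
3. Repeat with dry carrier once the signal settles, then with humid carrier again, keeping all settings fixed.
4. Look for MH⁺ at m/z 101 giving way reversibly to fragments at m/z 45 and 55. If m/z 101 survives in dry gas, check for residual water before relying on dry fingerprints.

For quantitation, humidify the carrier and hold humidity constant across standards and samples. How much that improves precision isn't established.

Choose the carrier by the answer you need. To distinguish isomers in full scans, use dry carrier and accept losing total signal and the molecular ion. It gives distinct spectra for 2-hexanone, 3-methyl-2-pentanone and 4-methyl-2-pentanone run individually, whereas humid operation needs CID to tell them apart. Its performance on mixtures isn't established. For molecular masses, humidify the carrier, which gives more total ion current and mainly intact MH⁺, along with hydrates and, at higher concentrations, proton-bound dimers.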